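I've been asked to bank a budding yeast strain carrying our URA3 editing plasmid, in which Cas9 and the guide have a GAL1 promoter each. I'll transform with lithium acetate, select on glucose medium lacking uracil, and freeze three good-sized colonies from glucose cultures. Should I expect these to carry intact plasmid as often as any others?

I'm choosing vigorous cells that hold a potentially costly construct, which makes me pause. When something hampers growth, cells in which it is inactive take over. T cells with silent HIV reporter copies probably outgrow those expressing viral genes in just this way.

With my plasmid on galactose, large colonies tend to be poorly edited, probably because the promoters recombine and free those cells from making nuclease and repairing breaks. On those plates I would pick small.

But that advantage requires the editor to be switched on, and glucose represses GAL1. My cells never see galactose, so an occasional recombinant has no editing cost to escape. I expect good-sized colonies to be as sound as their neighbours. I'll pick three well-separated ones, grow them in selective glucose medium, and freeze them as usual.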